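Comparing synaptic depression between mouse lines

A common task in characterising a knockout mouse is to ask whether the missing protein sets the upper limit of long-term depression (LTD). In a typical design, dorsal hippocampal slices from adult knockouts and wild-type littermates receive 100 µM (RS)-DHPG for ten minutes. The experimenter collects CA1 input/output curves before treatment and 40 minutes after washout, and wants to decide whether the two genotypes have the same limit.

An upper limit can be compared only where the response has stopped rising with concentration. In adult rat CA1, 100 µM produces roughly half-maximal LTD, with EC50 values around 120 µM dorsally and 70 µM ventrally, and the dorsal maximum requires about 1 mM. A mutation that merely increased sensitivity could thus appear to raise the limit. The rat evidence is sparse and may not transfer, so the plateau must be located in each mouse genotype.

Assign anatomically matched slices to vehicle or to 10, 30, 100, 300, 1,000 or 3,000 µM. From the gradient of field EPSP slope against fibre volley amplitude, calculate LTD (%) = 100 × (1 − gradient after / gradient before). Then fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration, letting the Hill slope h vary. Separate extra sum-of-squares F tests on maximum and EC50 distinguish capacity from sensitivity.

A credible maximum needs a tightly fitted plateau and similar depression at the two highest concentrations. Stable fibre volleys and prevention by combined mGlu1 and mGlu5 antagonists guard against nonspecific effects.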